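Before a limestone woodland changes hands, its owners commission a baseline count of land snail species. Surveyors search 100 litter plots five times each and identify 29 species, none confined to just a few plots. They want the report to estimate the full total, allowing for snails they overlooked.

Near-complete inventories can be the hardest to bring to convergence. In a data-augmented occupancy model run in JAGS with Beta(0.001, 1) inclusion, they can leave the inclusion indicators almost frozen, driving richness R-hat beyond 1.5, even to infinity. Patchy inventories generally mix more freely but give imprecise, often excessive totals.

For these snails, therefore, do not rely on simply sampling longer. Give each chain a different number of included unseen species at the outset, read the richness traces one by one, and test hyperparameter convergence separately. Record any lasting immobility in the baseline report.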